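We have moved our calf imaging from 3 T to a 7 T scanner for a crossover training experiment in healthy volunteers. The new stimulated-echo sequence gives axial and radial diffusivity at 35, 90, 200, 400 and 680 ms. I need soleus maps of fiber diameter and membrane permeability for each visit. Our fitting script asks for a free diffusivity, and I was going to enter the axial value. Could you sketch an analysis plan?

Settle that input first, because it strongly controls diameter in the random permeable barrier model. Axial diffusivity probably exceeds the appropriate D0. An excess of 0.3 µm²/ms can remove tens of micrometers from diameter while inflating permeability, and bounding τ won't rescue diameter.

1. Fit D0, time scale τ and membrane density ζ freely to each whole-soleus radial average. Keep these fits as a cross-check.
2. Find the cohort's ratio of D0 to axial diffusivity averaged over 90–680 ms. About 0.9 is expected, but that figure rests on one scanner, so use yours.
3. Fix each scan's D0 at that ratio times its axial mean. Bracket the regional τ estimates, using 350–750 ms only if they agree.
4. Search 100 random, independently noise-matched dictionaries of 1,000 curves (ζ 0.1–3), taking each voxel's median best match. Diameter is 2√(D0·τ)/ζ.
5. Repeat with D0 10% higher and lower, and compare your histograms with random parameter draws, which also look realistic.

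Drop permeability as a training outcome. It equals √(D0/(4τ)), so your constraints largely dictate it.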